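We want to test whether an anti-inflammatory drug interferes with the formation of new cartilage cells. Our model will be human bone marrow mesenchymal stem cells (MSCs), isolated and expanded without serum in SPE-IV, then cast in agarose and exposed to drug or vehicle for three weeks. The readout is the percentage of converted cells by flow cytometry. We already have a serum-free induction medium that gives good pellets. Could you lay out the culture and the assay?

Keep 5% SPE-IV in the induction medium of every drug and vehicle well for all three weeks. Medium that makes good pellets can leave these same MSCs dying in agarose by day 10, which would wreck your comparison. Lost cell contact and anchorage may be responsible, although the cause is unsettled. Pellet and chondrocyte controls survive without the supplement and will give no warning. The protective ingredient is unknown, so do not count on albumin-containing ITS+ as a replacement.

1. Make high-glucose DMEM containing 5% SPE-IV, 1% insulin-transferrin-selenium, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.
2. Suspend first-passage cells at 9 million per mL in 2% low-melting agarose, and place 100 µL disks in 24-well plates.
3. Feed daily for three days, then every two to four days until day 21.
4. Include drug-free disks with and without SPE-IV, and compare their live/dead staining, undigested, around day 10. The evidence for 5% is thin, so confirm survival before interpreting any drug effect. Stain some drug-treated gels too.
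5. On day 21, digest each disk in 500 µL of 100 U/mL agarase for one hour at 37°C.
6. Apply a fixable viability dye and stain surface integrin α10. Then fix, permeabilize and stain for procollagen IIB.
7. Compare the IIB-positive fraction of live cells between drug and vehicle. About half the released cells may be dead, possibly from the release itself, so judge toxicity in the undigested gels.

Use IIB because total type II collagen includes the nonchondrogenic IIA form, while α10 alone undercounts conversion. Collagen may still be entirely inside the cells at this stage, so missing matrix would not show that your drug blocked differentiation.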